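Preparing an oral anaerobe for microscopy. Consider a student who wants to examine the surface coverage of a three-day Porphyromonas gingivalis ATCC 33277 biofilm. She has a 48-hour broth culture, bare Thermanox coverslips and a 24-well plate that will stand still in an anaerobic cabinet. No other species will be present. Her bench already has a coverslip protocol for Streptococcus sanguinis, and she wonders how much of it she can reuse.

Seeding density should be chosen afresh for this organism. S. sanguinis forms biofilms on Thermanox from an A600 of 0.3 in chemically defined medium, and it seems logical that a slower grower would need at least as much. Yet when ATCC 33277 grows alone on this plastic, increasing the inoculum can decrease or abolish the biofilm. The evidence is limited and does not fix a density at which failure begins.

The recommended starting point is a final A600 of 0.01. Cells are washed once in phosphate-buffered saline (PBS) and diluted into pre-reduced brain heart infusion with hemin and menadione. During 72 hours of anaerobic incubation, about three-quarters of the medium is changed daily. One gentle PBS rinse then leaves a clearly stainable film.

A worker who gets poor coverage from a denser start should set replicates at that density beside replicates at 0.01, using one culture and the same handling. If crystal violet staining, corrected for a medium-only coverslip, is clearly lower in the denser set, the first remedy to try is the lighter inoculum.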